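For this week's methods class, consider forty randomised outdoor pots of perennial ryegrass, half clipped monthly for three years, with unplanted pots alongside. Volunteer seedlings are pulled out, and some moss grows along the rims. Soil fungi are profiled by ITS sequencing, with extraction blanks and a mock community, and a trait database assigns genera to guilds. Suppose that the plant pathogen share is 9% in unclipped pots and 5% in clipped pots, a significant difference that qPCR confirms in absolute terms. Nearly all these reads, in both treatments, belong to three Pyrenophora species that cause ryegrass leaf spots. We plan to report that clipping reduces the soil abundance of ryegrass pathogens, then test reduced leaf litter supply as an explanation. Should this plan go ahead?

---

The useful question is whether you could get this drop without clipping having reduced ryegrass pathogens in the soil.

A share can fall merely because other fungi increase, for example decomposers feeding on roots that die back after clipping. Your qPCR shows an absolute decline, so that explanation fails. Contamination or amplification bias could also distort a profile, but the blanks and mock community address these, and neither would readily track randomised treatments.

The guild label deserves a closer look. Databases that assign whole genera can count harmless decomposers as pathogens, or include pathogens of some other plant. With moss and volunteer seedlings in the pots, you might have been measuring fungi that have nothing to do with ryegrass. Here, however, nearly all the relevant reads in both treatments belong to three species that cause ryegrass leaf spots. The label fits the host, and the difference cannot be a hidden switch between pathogenic and harmless members of a broad genus. The seedlings are removed, and moss is an implausible source of these fungi.

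Because they are leaf pathogens, their DNA may reach the soil mainly in fallen tissue and spores, some of it dead, without their growing there at all. That would undermine a claim about active soil populations or future disease. You are reporting abundance as measured by DNA, though, and reduced delivery from leaves is the very explanation you intend to test. Clipping might instead dry the canopy and reduce infection, or change survival in the soil. Those are other routes to the same treatment effect, and manipulating litter supply is a sensible way to begin separating them.

Finally, pot position or starting soil could have differed, but randomising forty pots makes these unlikely causes of a significant contrast, while the unplanted pots show the background without a host.

Yes, the plan should go ahead as it stands. I am confident that the evidence supports your statement for these pots, and the litter explanation, while still unproven, is the right thing to test next.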